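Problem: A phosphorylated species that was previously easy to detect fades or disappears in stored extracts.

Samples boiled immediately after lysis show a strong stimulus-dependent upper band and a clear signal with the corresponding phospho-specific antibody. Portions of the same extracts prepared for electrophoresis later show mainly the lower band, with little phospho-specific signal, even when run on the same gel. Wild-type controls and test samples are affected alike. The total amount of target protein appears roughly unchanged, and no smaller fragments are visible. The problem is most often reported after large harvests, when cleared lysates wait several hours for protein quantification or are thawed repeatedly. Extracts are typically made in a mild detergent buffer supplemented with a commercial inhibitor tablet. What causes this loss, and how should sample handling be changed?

The cause is almost certainly dephosphorylation by endogenous phosphatases, which remain active in mild detergent extracts, even on ice. Loss of both the upper band and phospho-specific signal, with total protein preserved, argues against proteolysis. Many inhibitor tablets cover only proteases, and even phosphatase inhibitors give incomplete protection over several hours.

- Denature promptly. Reserve a small portion for quantification, immediately heat the rest in SDS sample buffer at 95°C for five minutes, and adjust loading afterwards.
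- Check the tablet and add fresh phosphatase inhibitors. A usual mixture is 50 mM sodium fluoride, 20 mM beta-glycerophosphate and 1 mM activated orthovanadate.
- For large harvests, snap-freeze pellets and lyse in small batches. Store single-use aliquots at −80°C.
- When native protein is unnecessary, lyse directly in hot 1 to 2% SDS or use TCA extraction. SDS lysates can be quantified by BCA before adding reducing agent and dye.

To confirm the fix, split a fresh stimulated extract, boil one portion immediately, and hold the others for the usual delay with and without phosphatase inhibitors. Protection by inhibitors confirms the cause, while continued loss calls for denaturing lysis. Affected extracts may still serve for total protein measurements, but phosphorylation must be measured in promptly boiled portions or new samples.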